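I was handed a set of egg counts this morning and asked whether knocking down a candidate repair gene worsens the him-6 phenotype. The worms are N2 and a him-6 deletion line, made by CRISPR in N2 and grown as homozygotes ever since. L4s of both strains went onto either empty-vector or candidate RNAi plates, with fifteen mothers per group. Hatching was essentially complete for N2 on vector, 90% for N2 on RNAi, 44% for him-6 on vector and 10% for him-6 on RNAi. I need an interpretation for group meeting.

Could stock history be inflating the lethality? I would worry if these mothers had balanced parents, since him-6 doubles with mus-81 or slx-1 look dead out of nT1 yet are partly viable out of hT2. But this line has always been homozygous, and the second defect comes from feeding. No balancer was involved, so the usual comparison applies. Independence predicts 0.90 × 0.44, or about 40%, well above the observed 10%. I will test the interaction with mothers as replicates and, if it holds, present a synthetic reduction in viability.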